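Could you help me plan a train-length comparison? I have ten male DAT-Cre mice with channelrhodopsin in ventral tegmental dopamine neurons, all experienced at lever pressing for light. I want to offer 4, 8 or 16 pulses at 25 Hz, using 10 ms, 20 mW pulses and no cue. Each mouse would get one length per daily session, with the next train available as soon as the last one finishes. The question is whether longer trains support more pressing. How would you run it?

The most useful change is to add a 1 s lockout after each train. With the lever re-arming immediately, mice like yours press at similar rates for 4, 8 and 16 pulses, probably because they are already going about as fast as they can. You could get a flat curve from trains that are not equally reinforcing. With the lockout, pressing stays high for 16 pulses, is intermediate for 8 and drops to floor for 4.

1. Establish stable pressing on your present schedule.
2. Program the lockout to start when the train ends. Presses during that second earn nothing, but keep recording them.
3. Results differ between labs, so check the effect on your rig first. Give every mouse 4 and 16 pulses at both 0 and 1 s lockouts, counterbalancing the order of the four conditions.
4. For each session, count the presses made outside trains and divide by session time minus total train time. Don't score trains earned, because the schedule caps that number.
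5. Within each mouse, subtract the 4-pulse rate from the 16-pulse rate at each lockout. A gap that appears or widens at 1 s indicates that immediate re-arming was hiding a difference.
6. Also pilot a random ratio averaging 5–10 presses per train. Such ratios separate stimulation frequencies in rats, though they aren't established for train duration, so see whether they pull your two extremes apart.

When you write this up, describe the outcome as pressing sustained by each train. Longer trains may directly evoke extra presses, so part of the separation could be activation.

Plan the full three-length series around a 1 s lockout, and let the pilot guide any adjustment.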